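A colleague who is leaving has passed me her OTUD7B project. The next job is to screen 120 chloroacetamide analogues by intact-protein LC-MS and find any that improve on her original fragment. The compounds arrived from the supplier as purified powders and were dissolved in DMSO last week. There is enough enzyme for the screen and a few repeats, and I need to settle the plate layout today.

These stocks were made from purified powders, so they contain no leftover acylating ester. OTUD7B can lose its MS signal when hydroxylamine, added to destroy that ester in crude reactions, carries into the assay. Nothing here needs quenching, so I can skip any tolerance test and proceed normally.

I will lay out the analogues and her original fragment at 50 µM, plus DMSO wells, with 1 µM enzyme for 24 hours at 4 °C. Analogues giving more of the expected single adduct than her fragment, without multiple additions, go forward to selectivity testing.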